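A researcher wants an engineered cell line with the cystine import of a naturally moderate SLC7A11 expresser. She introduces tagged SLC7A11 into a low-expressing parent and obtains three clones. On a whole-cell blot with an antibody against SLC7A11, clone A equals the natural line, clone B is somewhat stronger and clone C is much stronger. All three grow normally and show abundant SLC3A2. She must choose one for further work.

**Question 1. How is clone A's uptake likely to compare with the natural line's?**

It will probably be lower. Introduced SLC7A11 tends to be less productive even at moderate levels. It probably competes with other transporters for SLC3A2, however abundant that partner looks, and the blot includes molecules that never reach the surface.

**Question 2. How should she choose?**

She should measure labelled cystine uptake in all five lines side by side, unstressed and within the linear range, checking specificity with erastin. Each line's background-corrected counts per cell, divided by the parent's, give its fold uptake. The right clone is the one that matches the natural line on this measure, even if it is B or C. She should then confirm that their phenotypes agree.

**Question 3. Could she just aim for a band twice as strong?**

No. The shortfall has been observed in only a few tagged lines, its size is unsettled, and tags or cell background may contribute. She can estimate her own by plotting uptake per unit of total protein against normalised band intensity.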